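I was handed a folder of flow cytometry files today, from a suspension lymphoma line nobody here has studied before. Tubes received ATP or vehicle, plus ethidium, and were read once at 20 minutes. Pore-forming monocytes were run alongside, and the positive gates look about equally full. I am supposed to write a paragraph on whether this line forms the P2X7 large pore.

Those gates only tell me that a small cation got in eventually. Cells that exclude larger dyes could fill them just as well, whatever instrument does the counting.

I need parallel ethidium and TO-PRO-3 tubes for both cell types, with vehicle, ATP, and ATP plus a selective antagonist. I'll acquire continuously at 37°C for at least 20 minutes, gate from vehicle, and compare onsets and fractions. If both dyes enter and the antagonist blocks them, that supports the pore. If only the monocytes admit TO-PRO-3, I'll write that the line is ethidium-permeable, with no large pore detected under these conditions.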